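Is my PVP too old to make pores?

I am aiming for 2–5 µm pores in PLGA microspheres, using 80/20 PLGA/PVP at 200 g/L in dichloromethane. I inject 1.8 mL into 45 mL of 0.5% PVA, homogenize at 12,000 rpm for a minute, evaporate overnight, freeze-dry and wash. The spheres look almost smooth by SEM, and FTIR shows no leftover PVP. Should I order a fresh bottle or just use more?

Pore size in this system climbs and then drops steeply as the oil fraction increases, and your 4% v/v is past the drop. Almost smooth spheres are what I would expect even with fresh PVP.

Cut the injection to 0.9 mL, which is 0.02 times your bath volume. At 80/20, micron-scale pores form at about 2–2.5%, so you have room up to roughly 1.1 mL. From 3% onward, you get small pores at best.

You may be advised to go lower still, until the dichloromethane is under its solubility limit of about 1–1.5%. That overcorrects, as 1% produces submicron pores.

These figures have not been widely checked, so bracket them using 0.68, 0.90, 1.13 and 1.35 mL. Keep the stock, mixing and evaporation identical, and measure several spheres per batch by SEM.

Only then consider more PVP. If the best batch still falls short of your target, stay at 2% and try 70/30, which should give pores several microns wide. Should you switch to a different polymer grade, run the bracket again.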